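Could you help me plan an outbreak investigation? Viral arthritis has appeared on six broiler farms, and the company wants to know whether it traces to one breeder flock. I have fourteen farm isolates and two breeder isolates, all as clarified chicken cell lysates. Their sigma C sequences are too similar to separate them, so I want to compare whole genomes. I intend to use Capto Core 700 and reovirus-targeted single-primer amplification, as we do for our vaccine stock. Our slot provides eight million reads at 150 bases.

Your comparison depends on a few differences spread across ten segments, so gaps could hide the ones that matter. The most useful change is to add chicken rRNA depletion. Without it, expect only about 1–5% of reads from these isolates to be viral. Large host nucleic acids probably escape the resin and are copied despite the targeted primer. Vaccine stock adapted to culture often fails to reveal that weakness. With depletion, the share is usually over 50%.

1. Apply the resin twice to each lysate, keep the unbound material and extract its RNA.
2. Add DNA probes spanning chicken 18S, 28S and mitochondrial RNAs and let them hybridize. Follow with RNase H digestion, DNase I to eliminate the probes, and bead purification.
3. Only then reverse transcribe, run your amplification and prepare indexed libraries.
4. Calculate the reads needed per sample as 200 × 23,500 / (usable length × passing fraction × viral fraction). If you retain 150 bases and two-thirds of reads, that means 470,000 at 10% viral, a prudent assumption for uncharacterized isolates. Sixteen would need about 7.5 million, which only just fits. Undepleted, at 2%, they would need nearly 38 million.
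5. Map a shallow pilot against chicken and reovirus, since these yields are based on a small amount of evidence. Rebalance the pool, or split it if you lack room for uneven loading.
6. Filter out chicken reads and assemble each isolate de novo. Look for all ten segments, about 23.5 kb together, with roughly 30× on each. Do not rely on mean depth. Investigate extra, divergent, well-covered copies of segments as possible mixed strains.
7. Align each segment and count differences only at well-covered positions, including unrelated local isolates for context if available.

Close agreement across all segments would support a link to the breeders, though you will need flock and delivery records to argue the direction of spread.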